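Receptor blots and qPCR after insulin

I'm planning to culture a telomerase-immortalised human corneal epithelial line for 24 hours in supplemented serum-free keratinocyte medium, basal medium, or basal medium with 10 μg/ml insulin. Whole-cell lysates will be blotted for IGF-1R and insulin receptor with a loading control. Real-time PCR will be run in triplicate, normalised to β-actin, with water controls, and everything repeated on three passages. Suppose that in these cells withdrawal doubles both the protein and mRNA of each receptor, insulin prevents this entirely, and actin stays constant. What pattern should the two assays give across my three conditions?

Let's start with what these assays need from the material. Blotting and relative qPCR are routine in cultured mammalian cells, and they rely on comparable extraction, a stable reference and a signal specific to the target. We have an ordinary epithelial culture, and actin is constant by assumption. Whole-cell lysis collects both surface and internalised receptor, so insulin-driven trafficking won't masquerade as loss.

Next we might ask whether immortalisation has altered growth factor signalling. It could have, and we would want primary cells before generalising to the cornea. But we have specified the response in this very line, so that concern cannot change our prediction.

Then we have two related receptors and a high insulin dose. At 10 μg/ml, roughly 1.7 μM, insulin also activates IGF-1R, which limits what we can say about the receptor mediating the effect but leaves the measured amounts intact. Their mature beta subunits both run near 95 kDa, so we need receptor-specific antibodies, as well as specific primers. Those are readily available, and bound insulin won't mask the receptors on a denaturing blot.

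So, taking supplemented medium as 1, we expect about 1, 2 and 1 for supplemented, basal and basal plus insulin, for both receptors in both assays. Within the blot's linear range, the basal bands should be twice as strong relative to the loading control. In qPCR, with near-perfect efficiency, each receptor should cross threshold about one cycle earlier in basal medium, giving a ΔΔCt of about −1, while the insulin condition gives about zero. Actin should hold steady and the water controls should stay negative. We could conclude that insulin is sufficient to prevent the withdrawal-induced rise in this line.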